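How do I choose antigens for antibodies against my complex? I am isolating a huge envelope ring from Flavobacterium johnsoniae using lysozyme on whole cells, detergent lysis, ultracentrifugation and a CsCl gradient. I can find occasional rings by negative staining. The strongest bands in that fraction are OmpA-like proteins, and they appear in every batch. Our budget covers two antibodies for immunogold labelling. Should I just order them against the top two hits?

Hold the order, because those hits may be passengers. Treating whole cells can apparently leave peptidoglycan scraps that carry OmpA-like proteins into your fraction, batch after batch.

Start with detergent instead, clear the debris and collect the high-speed pellet. Suspend it in detergent buffer, add lysozyme to 0.5 mg/mL and EDTA to 5 mM, and give it 15 minutes at 37 °C. Spin it down again so the liberated passengers stay behind, then run your gradient. Support for this is limited, so process half your cells the old way. Choose antigens from bands that remain with the rings.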